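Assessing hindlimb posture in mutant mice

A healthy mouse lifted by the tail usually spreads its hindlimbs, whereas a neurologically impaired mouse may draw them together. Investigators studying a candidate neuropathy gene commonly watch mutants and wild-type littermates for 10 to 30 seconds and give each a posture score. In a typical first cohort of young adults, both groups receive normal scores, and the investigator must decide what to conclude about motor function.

Such scores cannot exclude mild neuropathy, in which the legs may begin closing only after a minute or two. Most healthy mice remain spread for six minutes. Before declaring the test negative, obtain ethical approval and film six continuous minutes of suspension, stopping if distress appears. Without knowing genotype, measure the angle between the hindlimbs during minutes 1–2 and 4–5. A narrower late angle than in littermates suggests impairment. These windows are not widely validated, so follow each new line minute by minute. Even sustained spreading does not prove that the nerves are healthy.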